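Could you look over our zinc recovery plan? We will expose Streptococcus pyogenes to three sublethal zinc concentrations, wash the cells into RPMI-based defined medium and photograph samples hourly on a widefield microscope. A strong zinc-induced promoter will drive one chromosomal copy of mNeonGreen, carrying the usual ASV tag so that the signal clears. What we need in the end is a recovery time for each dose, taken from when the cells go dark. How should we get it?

A quick analysis could score cells as recovered when they were never bright enough to see. In one S. pyogenes strain at least, ASV leaves single-copy mNeonGreen nearly invisible at exposures around 300 ms, even with a strong promoter.

Build the reporter with the species' own ssrA tag ending in LDD, which keeps growing cells visible. It still turns over: cultures lose about half their fluorescence within three hours of a translation block, against about a sixth without a tag.

Nobody can yet promise that single cells fade that way when a promoter closes, so test yours. Grow spectinomycin-sensitive LDD, untagged and promoterless strains with zinc to OD620 0.2. Add 100 µg/mL spectinomycin or water, and measure cell brightness immediately and in fresh samples three hours later. Blocked LDD cells should roughly halve while staying above background, and blocked untagged cells should change little. Then confirm with one zinc washout.

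If that succeeds, compare doses over hours, each against an untagged reporter, because division also dims cells. Otherwise, take your recovery times from mRNA.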